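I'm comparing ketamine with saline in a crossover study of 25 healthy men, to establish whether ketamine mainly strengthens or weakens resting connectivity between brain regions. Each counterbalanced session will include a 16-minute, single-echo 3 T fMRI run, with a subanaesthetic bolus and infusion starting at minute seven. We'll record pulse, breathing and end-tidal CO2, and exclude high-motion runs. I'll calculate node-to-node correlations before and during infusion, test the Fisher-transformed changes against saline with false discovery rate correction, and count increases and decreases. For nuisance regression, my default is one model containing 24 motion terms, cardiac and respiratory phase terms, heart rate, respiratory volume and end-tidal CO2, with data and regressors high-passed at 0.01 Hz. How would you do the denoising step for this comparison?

You're counting increases against decreases, so what matters most is anything that pushes all the correlations one way. Global signal regression does that by centring them near zero, and it could remove a real widespread drug effect, so I can see why you'd leave it out.

What about the infusion itself? A shared slow rise would inflate correlations, but your filter removes most of that, and filtering the regressors too avoids putting noise back. The bolus transient is faster and could survive, so the infusion window should start a couple of minutes later. That leaves about seven minutes on each side.

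Then there's ketamine changing breathing, pulse and movement, which saline can't balance. You've measured those, but what does the model actually remove? Only the part that follows your regressors linearly. Breathing and CO2 effects arrive with regional delays, and one fit assumes the same coupling before and during the drug. Small movements also leave spin-history artefacts that 24 terms miss, even in runs that pass exclusion. Nothing in your model estimates those leftovers from the images, and with a single echo you can't identify non-BOLD signal by its echo-time dependence.

Would that be enough to matter? If a new shared artefact contributes five percent of each node's variance, a correlation of 0.20 becomes 0.24. Repeated across subjects and edges, that could tip your count, and false discovery rate correction won't remove a consistent bias.

Spatial ICA could catch much of the structured residue, although it can discard neural signal and tends to leave truly global noise. So cleaning harder doesn't guarantee the true sign either. You could plausibly get mostly increases with your default and mostly decreases after further cleaning, and one pipeline would hide that.

I'd therefore prespecify your model plus ICA noise components, classified blind to session and removed in one regression, as the primary analysis on those windows. Then I'd repeat the count with your original model and with global signal regression added, remembering that the latter favours a different balance by construction. Say ketamine mainly strengthens or weakens connectivity only if the direction holds across them. If it flips, report that the direction depends on how shared signal is treated.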